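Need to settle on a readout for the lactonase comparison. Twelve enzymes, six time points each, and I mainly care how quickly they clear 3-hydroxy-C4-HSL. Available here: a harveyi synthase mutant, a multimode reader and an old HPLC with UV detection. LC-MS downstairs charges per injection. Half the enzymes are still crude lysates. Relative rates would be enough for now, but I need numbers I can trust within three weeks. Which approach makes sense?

I'd use the harveyi mutant to measure residual signal in the plate reader. 3-hydroxy-C4-HSL is its native autoinducer, and the assay is sensitive enough to dilute away most lysate interference. Check that the strain lacks luxM and retains LuxN. If it also lacks luxS, the background is lower, but this signal alone may give little light until the cells' own CAI-1 builds up near stationary phase. This varies between labs, so run standards first. If they are dim, read later or try about 0.1 µM AI-2 in every well, checking that they still separate well.

Start with 10 µM substrate in 50 mM MOPS, pH 7.0, at 30 °C, as alkaline conditions open the ring without enzyme. Sample at 0, 5, 10, 20, 40 and 60 minutes into an equal volume of cold acetonitrile. Avoid an acid quench, which recloses the ring. Spin, then assay at final dilutions of 1:100 and 1:1,000, so that one lands on the standard curve.

Dilute an overnight reporter culture 1:5,000 in AB medium, shake at 30 °C, and read light and OD every half hour for 16 hours, using the time when the standards separate best. Put standards on every plate, with matching solvent and control lysate. Include no-enzyme and empty-vector reactions, plus substrate added to already quenched enzyme to prove the stop works.

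Spend week one finding enzyme dilutions that clear about half the substrate in 20 minutes, and week two running three independent repeats. Convert light to concentration, fit first-order decay and normalise to enzyme amount. Rank the lysates separately unless you can estimate their lactonase content on a gel, because poor expression looks like poor activity.

In week three, confirm a fast, a middling and a slow enzyme by LC-MS, about 20 injections with standards. That is also your fallback, with fewer time points, if the bioassay stays noisy. I'd skip the HPLC, since this substrate absorbs weakly and elutes early among lysate peaks.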